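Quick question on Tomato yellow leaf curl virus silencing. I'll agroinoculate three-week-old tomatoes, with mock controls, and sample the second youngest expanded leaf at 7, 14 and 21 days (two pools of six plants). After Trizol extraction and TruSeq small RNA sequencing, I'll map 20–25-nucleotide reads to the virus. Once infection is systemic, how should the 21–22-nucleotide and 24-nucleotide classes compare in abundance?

An infected cell encounters this virus in two forms. Its transcripts give rise to double-stranded RNA that DCL4 and DCL2 cut into 21- and 22-nucleotide pieces, while its nuclear DNA attracts the DCL3 pathway, which makes 24-nucleotide RNAs. During active infection in susceptible tomato, transcript-associated silencing usually supplies most of the viral small RNA, even though the plant's own small RNAs are rich in the 24-nucleotide class.

Could Agrobacterium shift that balance? Bacteria and transferred DNA can provoke silencing, including 24-nucleotide RNAs, at the inoculation site. Your young leaves, however, experience virus arriving through the phloem and replicating locally. Small RNAs arising from the inoculum would have to rival that continuing production to reverse the ranking, which is unlikely once infection is systemic.

I would expect the 21–22-nucleotide classes together to clearly outnumber the 24-nucleotide class, probably severalfold, at 14 and 21 days. Day 7 may have too few viral reads for a stable ratio. The 24-nucleotide share may be higher around the intergenic region, but should remain a minority across the whole genome.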